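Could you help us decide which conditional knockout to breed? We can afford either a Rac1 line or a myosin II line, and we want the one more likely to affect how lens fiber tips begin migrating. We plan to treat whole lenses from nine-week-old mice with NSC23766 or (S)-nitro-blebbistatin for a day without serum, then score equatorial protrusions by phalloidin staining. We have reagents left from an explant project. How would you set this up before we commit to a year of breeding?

Your choice depends on the controls retaining protrusions that a drug could remove, so settle the FGF2 dose first. Intact lenses need only about 1 ng/mL, roughly a hundredth of what differentiates explants. FGF dampens Rac-dependent protrusions, and at as little as 5–25 ng/mL they become scarcer and the tips bunch together. You could then reject Rac1 simply because your medium had done the inhibitor's job.

Start with a vehicle-only pilot in M199 containing 0.1% BSA, glutamine, antimicrobials and 1 ng/mL FGF2. Keep the FGF2 in, because its absence creates extra protrusions. After 24 hours, compare with freshly fixed lenses, using the fulcrum as your landmark. You need both smooth young hexagons and lamellipodia farther back. The evidence for this dose is slim, and it may weaken those lamellipodia, so try 0, 0.5, 1 and 5 ng/mL if the match is poor.

Then use 100 µM NSC23766 and 40 µM nitro-blebbistatin, checking for toxicity. At 200 and 50 µM, respectively, fibers look abnormal, which could favor the wrong line. Score the two zones separately before choosing.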